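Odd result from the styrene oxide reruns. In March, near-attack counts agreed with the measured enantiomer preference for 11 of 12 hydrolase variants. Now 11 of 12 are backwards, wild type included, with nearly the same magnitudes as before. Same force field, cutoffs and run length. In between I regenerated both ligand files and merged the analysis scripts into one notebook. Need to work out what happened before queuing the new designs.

The R and S labels have almost certainly been swapped, either in the regenerated ligand files or in the merged notebook. A sampling or parameter problem would scatter the results, whereas a swap reverses them and preserves the magnitudes. If the one variant that now agrees is March's outlier, that is further confirmation.

The quickest test is to run the March wild-type trajectories through the new notebook. If the preference flips, the notebook is responsible, so look for file ordering paired with hard-coded labels, an inverted ratio or a reversed subtraction.

If it doesn't flip, assign the configuration of both new ligands from the coordinates actually simulated, using RDKit and checking by eye. At the stereocentre, the priorities are oxygen, the epoxide methylene, phenyl, then hydrogen, and ranking phenyl too high is an easy slip. If those are right, compare atom names and ordering with March, in case the selections now pick the other epoxide carbon. Also keep substrate and product labels distinct, since benzylic attack inverts the centre and terminal attack retains it.

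A simple swap needs only relabelling and reanalysis, with no new MD. Once you've found it, have the notebook assign chirality from coordinates, confirm that you recover 11 of 12, and queue the designs.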